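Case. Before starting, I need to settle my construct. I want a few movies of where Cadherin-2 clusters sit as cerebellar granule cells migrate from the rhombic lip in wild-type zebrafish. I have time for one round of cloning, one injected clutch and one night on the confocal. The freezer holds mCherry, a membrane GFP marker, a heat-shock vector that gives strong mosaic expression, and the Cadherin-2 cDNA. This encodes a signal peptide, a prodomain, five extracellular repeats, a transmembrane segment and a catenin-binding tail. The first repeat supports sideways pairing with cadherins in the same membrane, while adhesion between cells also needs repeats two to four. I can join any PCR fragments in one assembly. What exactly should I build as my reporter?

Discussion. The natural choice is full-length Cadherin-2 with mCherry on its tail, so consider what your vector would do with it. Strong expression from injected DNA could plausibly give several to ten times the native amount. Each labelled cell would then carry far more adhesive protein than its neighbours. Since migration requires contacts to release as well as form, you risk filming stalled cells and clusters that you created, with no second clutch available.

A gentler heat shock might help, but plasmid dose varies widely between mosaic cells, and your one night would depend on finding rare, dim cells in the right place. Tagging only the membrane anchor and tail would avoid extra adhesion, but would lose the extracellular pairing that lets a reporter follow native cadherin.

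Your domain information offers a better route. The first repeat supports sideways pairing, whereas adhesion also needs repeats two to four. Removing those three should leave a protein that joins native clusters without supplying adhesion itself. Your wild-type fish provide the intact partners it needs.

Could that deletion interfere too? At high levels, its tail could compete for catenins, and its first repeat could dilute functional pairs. The tail is the part I can do something about. An abundant protein that binds catenins but cannot adhere would draw them away from the native cadherin that needs them for traction. That is how a dominant negative is built, so it could stall the very cells you want to film.

Does the reporter need its tail? Catenin binding helps a working cadherin with export and anchorage, but this protein only has to accompany native molecules that are already anchored, and repeat one provides that link. Losing the tail may leave more signal inside the cell, which is a smaller cost than having no migration to record. Some dilution of native pairs remains possible, but repeat one has to stay because it does the targeting. I therefore expect the tailless version to be the safer single attempt, although it marks clusters indirectly.

In the heat-shock vector, join the signal peptide, prodomain with its cleavage site, repeat one, repeat five and the transmembrane segment. Keep the few charged residues just after it to secure membrane orientation, and replace the rest of the tail with mCherry, in frame.

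Co-inject membrane GFP to distinguish surface clusters from internal vesicles, and confirm in the movies that bright red cells leave the rhombic lip as readily as their neighbours.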